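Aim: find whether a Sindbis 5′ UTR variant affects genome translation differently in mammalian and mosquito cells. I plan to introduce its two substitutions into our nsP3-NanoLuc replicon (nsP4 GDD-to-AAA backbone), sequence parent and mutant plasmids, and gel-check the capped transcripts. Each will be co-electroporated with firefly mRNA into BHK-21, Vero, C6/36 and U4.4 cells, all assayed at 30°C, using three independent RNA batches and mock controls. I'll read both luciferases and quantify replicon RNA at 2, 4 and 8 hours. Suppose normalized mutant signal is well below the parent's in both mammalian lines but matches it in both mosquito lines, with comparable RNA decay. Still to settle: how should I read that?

Between the transcript and the light reading, a lower signal could arise from poorer delivery, RNA loss, reduced translation or a less stable reporter. Replication would ordinarily complicate this, because the Sindbis 5′ end also controls RNA synthesis. Your polymerase mutation removes that route, so NanoLuc reports translation of the input genomes.

Substitutions near the 5′ end could alter transcription or capping, and a gel would not reveal the capped fraction. However, a poorly capped mutant preparation should also lose signal in mosquito cells. Matching output there, across three RNA batches, argues against a manufacturing defect. Firefly accounts for electroporation differences, and comparing mutant with parent within each line cancels host differences in handling that control.

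Some measured RNA may be stuck outside cells or held where ribosomes cannot reach it, so comparable decay does not prove identical usable pools. Still, two substitutions are unlikely to change physical delivery only in mammalian cells, and a deficit already present at two hours would further weaken a decay explanation. The nsP3-NanoLuc protein is identical for both constructs, so its processing and turnover should be similar within each line. The shared 30°C assay also removes temperature-dependent RNA folding as a difference between hosts.

Cell-line peculiarities seem unlikely to explain the pattern. C6/36 has defective antiviral RNA interference, but U4.4 does not, and they agree. Vero cannot make type I interferon, which argues against a secreted interferon response. Intrinsic recognition of the cap and nearby structure by an IFIT protein remains possible, but that would be a mechanism for reduced translation.

I would go ahead as planned and read this outcome as a host-dependent translation effect, with the variant reducing genome translation in these mammalian lines at 30°C and having no detectable cost in the mosquito lines. I am fairly confident in that reading, which leaves the responsible factor and the effect on viral fitness open.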